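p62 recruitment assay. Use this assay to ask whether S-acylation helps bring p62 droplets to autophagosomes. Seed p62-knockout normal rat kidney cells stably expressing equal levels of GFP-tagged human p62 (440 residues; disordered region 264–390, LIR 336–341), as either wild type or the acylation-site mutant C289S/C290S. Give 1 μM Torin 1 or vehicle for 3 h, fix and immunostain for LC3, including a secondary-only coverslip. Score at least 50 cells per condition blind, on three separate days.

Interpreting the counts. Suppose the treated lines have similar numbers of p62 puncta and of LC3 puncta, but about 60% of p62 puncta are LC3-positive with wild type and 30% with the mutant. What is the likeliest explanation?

The obvious reading is that S-acylation helps p62 droplets associate with LC3-positive autophagic membranes. Expression is matched and both kinds of puncta are equally numerous in the two lines, so the halving of overlap is not explained by a shortage of droplets or autophagosomes.

This reading would be undone if the substitutions directly weakened LC3 binding. To do so, they would need to alter the LIR, its immediate flanks or a fold that presents it. Residues 289 and 290 lie more than 45 residues upstream of the LIR, well outside the short stretch that contacts LC3. Both sites are in a disordered region, where the LIR works as a linear motif and there is no stable fold to disrupt. Cysteine to serine is also a conservative change, and the PB1 domain, which strengthens binding through oligomerisation, is untouched. A direct binding defect is therefore unlikely to account for a fall from 60% to 30%.

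The remaining overlap fits an intact LIR that still recruits some droplets, with acyl chains normally adding membrane affinity that makes contact more frequent or longer lasting. The likeliest explanation is thus the straightforward one: the mutant is recruited less efficiently because it lacks S-acylation at C289/C290, which promotes recruitment of p62 droplets to autophagosomes without being essential for it.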